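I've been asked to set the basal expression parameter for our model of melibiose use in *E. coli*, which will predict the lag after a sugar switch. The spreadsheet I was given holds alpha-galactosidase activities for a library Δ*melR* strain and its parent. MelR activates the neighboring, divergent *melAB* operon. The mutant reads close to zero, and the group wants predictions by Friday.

That reading represents basal expression only if *melAB* survived the deletion intact. Losing its promoter or first codons could also give zero, and every predicted lag would inherit the error. I'll first locate the construction primers' homology arms in the parent genome and compare everything between them with the current annotation on both strands. If the operon and its control region are untouched, I can proceed. Otherwise, I need a narrower deletion inside *melR*, sequenced junctions and fresh assays before I fit the parameter.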